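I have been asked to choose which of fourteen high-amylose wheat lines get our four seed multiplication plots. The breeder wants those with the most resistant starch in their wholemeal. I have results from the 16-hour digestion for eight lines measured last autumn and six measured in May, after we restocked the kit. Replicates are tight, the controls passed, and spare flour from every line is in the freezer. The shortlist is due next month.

That restock may have changed the pancreatic α-amylase lot. This alone can double a wholemeal reading while kit controls and purified starch barely move, so sorting my spreadsheet might select for assay date. I can't simply rescale May's values, because flours shift unequally. Even a side-by-side advantage can depend on the lot.

I'll reassay all fourteen together, with three biological replicates each, using one recorded lot, then repeat with a second. Evidence on how often lots disagree is thin, so this is my check. I'll shortlist lines that lead under both and mark the remaining places as unresolved.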